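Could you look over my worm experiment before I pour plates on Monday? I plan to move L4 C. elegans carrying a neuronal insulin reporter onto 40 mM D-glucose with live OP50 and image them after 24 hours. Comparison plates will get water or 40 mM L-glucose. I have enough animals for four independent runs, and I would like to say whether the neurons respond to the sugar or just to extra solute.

Pour a set of 40 mM sorbitol plates too, and include them in every run. Although worms do not metabolize L-glucose, it can reproduce a response to D-glucose. If both changed your reporter, your present design could not tell sugar from solute.

Spread 400 µL of water or 1 M stock on each 10 mL plate, and let it dry for a day before seeding. Call the mean signals W for water, S for sorbitol, and L and D for the glucoses. Then calculate these terms with confidence intervals:

D − W = (S − W) + (L − S) + (D − L).

If effects add, they represent osmolarity, nonosmotic action shared by the glucoses, and action specific to D-glucose.

Three similar solute responses point to osmolarity. A response to both glucoses without one to sorbitol favors glucose acting without being metabolized. Confirm that by testing each glucose against sorbitol, because a nonsignificant S − W proves little. A response to D-glucose alone suggests metabolism or stereospecific recognition.

Live bacteria can consume both D-glucose and sorbitol, so repeat all four conditions on killed OP50.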